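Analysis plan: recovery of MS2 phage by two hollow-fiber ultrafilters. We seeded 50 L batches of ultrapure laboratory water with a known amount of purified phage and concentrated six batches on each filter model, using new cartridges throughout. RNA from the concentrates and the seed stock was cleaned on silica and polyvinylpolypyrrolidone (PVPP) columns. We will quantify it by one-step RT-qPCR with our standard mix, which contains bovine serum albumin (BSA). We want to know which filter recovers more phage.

The standard mix will be used unchanged. Concentrates of environmental water can carry humic substances through both columns, and BSA alone may barely relieve the resulting inhibition of RNA assays. For those samples we would add T4 gene 32 protein at 25 ng/µL and check its effect on spiked extracts, since results vary between laboratories. Our batches were made from ultrapure water, so the filters had no humic material to concentrate.

1. We will run extracts, standards and no-template controls in triplicate with the same mix.
2. We will include the routine control of MS2 RNA spiked into each extract and into clean water, accounting for the MS2 already present. A delay of up to about two cycles will pass. Any extract that fails will be diluted and retested.
3. We will convert threshold cycles to total copies using the standard curve and the volume fractions carried through each step.
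4. We will calculate percent recovery as 100 × copies recovered ÷ copies seeded, and compare filters by Welch's t-test on log recoveries, with the batch as the unit.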